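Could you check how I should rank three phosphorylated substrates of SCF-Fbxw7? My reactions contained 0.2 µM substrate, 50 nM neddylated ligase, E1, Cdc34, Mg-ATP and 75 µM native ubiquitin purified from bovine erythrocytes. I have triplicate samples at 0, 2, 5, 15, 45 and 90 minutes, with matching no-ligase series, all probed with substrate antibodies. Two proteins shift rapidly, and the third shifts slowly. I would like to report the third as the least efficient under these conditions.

You can rank them from the data you have. A slow substrate needs retesting when the ubiquitin carries a tag, since His6 can impede modification of one protein without affecting another. Your ubiquitin is the native protein from red cells and has no tag, so that concern does not apply. Proceed with the ordinary analysis.

1. Select exposures in which the unmodified band is within the detector's linear range, especially at time zero.
2. Subtract local background and record that band's intensity, U, in each lane. Leave the ladders out of the comparison, because different antibodies detect their products with different sensitivities.
3. Convert every series to the fraction modified, 1 − U(t)/U(0), using its own zero-minute sample.
4. Fit a slope to the early, approximately linear part of each curve. If a fast substrate is mostly gone at two minutes, report a lower bound, or sample earlier if you need to separate the two leaders.
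5. Treat the no-ligase series in the same way, and subtract its slope from that of the complete reaction. Confirm that loss of the starting band is accompanied by higher-mass products.
6. Average the three corrected rates for each protein, show the individual values, and put the proteins in order. Leave two unranked relative to each other if their difference is within the replicate scatter.

If the numbers match your visual impression, state that the third protein is the least efficiently ubiquitylated of the three by SCF-Fbxw7 with Cdc34 under these conditions. Provided its slow conversion depends on the ligase, it still counts as an in vitro substrate.

Should you later want to explain the difference, E2 preference, folding, ligase binding and extent of phosphorylation are sensible things to examine. They need not delay this report. A claim about turnover in cells would require separate experiments.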